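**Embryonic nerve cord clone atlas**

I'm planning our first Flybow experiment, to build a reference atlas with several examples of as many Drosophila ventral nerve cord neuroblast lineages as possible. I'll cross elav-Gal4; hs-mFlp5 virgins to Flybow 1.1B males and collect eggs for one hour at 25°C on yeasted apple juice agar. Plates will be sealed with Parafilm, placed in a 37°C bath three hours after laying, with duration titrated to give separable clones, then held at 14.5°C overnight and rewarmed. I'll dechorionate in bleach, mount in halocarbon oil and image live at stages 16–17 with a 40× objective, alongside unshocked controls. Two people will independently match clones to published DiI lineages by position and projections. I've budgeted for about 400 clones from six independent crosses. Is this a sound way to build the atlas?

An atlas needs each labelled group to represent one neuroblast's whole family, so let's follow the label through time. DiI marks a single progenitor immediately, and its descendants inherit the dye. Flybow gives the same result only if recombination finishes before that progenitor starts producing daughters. Some firstborn cells may therefore be missing, but position and remaining axons still identify a clone. The larger question is whether our single early shock reaches neuroblasts that delaminate hours later. That takes experimental data, so far sparse, rather than deduction: switching seems to follow delamination, so early shocks undersample late lineages.

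I would add a separate cohort shocked at stage 11, 6–7 hours after laying, starting with 28 minutes at 37°C. The smallest check is to tally the first few dozen clones from each cohort. If lineages such as NB3-3 and NB6-4 appear mainly in the later one, the bias is present and both windows are needed. If a lineage stays scarce in both, we move the shock towards its delamination time before screening more embryos.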